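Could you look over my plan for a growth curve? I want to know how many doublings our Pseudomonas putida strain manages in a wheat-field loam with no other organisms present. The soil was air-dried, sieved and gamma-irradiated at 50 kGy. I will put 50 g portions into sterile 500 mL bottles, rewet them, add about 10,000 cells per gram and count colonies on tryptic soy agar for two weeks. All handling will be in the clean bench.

First establish that the colonies will be yours. Even 50 kGy can leave survivors such as *Deinococcus* in dry soil. Once wetted, they can multiply on dead biomass and inflate your counts, however cleanly you work.

1. Rewet and incubate samples of the batch, plating at intervals. Keep the plates for at least a week.
2. If anything grows, autoclave the moist soil in its bottles a few days before inoculation, starting with 20 minutes at 123°C, and retest. Treat every bottle alike, because heating changes soil chemistry.
3. Most importantly, incubate replicate uninoculated bottles under identical conditions. Plate them at every sampling, including day 14, and report the detection limit.
4. Add washed cells, measure day-zero recovery and sample through to the plateau.
5. Identify representatives of each colony type by strain-specific PCR.

Net doublings are log2(fN/N0), where N is the total count, f is the fraction confirmed as your strain and N0 is its day-zero count, with both counts per gram of dry soil. With blank controls and confirmed colonies, your ordinary counts will do.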